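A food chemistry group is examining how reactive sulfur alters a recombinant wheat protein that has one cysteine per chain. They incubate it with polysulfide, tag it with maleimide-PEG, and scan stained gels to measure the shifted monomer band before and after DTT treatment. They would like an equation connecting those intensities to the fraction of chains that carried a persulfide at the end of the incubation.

Measure the dimer fraction in an untagged aliquot before converting any shift into persulfide. The reason follows from tracking each species through the assay.

Let P be the fraction of chains bearing a persulfide or longer sulfur chain, and B the fraction joined in sulfur-bridged dimers. Thiols acquire permanent PEG and ordinary disulfide dimers stay intact, so neither contributes to the reversible shift, R. Assuming complete tagging, all of P contributes. So does whatever fraction, f, of bridged chains becomes reversibly PEGylated monomer during tagging:

R = P + fB.

One measurement cannot fix these unknowns. A strong shift is possible even when P is zero and every chain began in a dimer.

Therefore run untagged, tagged, and tagged-then-reduced aliquots together on non-reducing SDS-PAGE without boiling. From the untagged intensities, compute:

X = dimer/(dimer + monomer).

Since B cannot exceed X, P approximately equals R when X is negligible. Otherwise, P is at most 1 − X, however large R appears. The cleavage chemistry is inferred from sparse, qualitative evidence, so compare the lanes for each protein and never assume a value for f.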